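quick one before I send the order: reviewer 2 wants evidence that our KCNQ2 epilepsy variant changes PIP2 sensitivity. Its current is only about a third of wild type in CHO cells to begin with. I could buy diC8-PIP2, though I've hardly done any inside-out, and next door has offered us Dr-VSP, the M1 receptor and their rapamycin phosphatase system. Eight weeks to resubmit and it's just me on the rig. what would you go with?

I'd take Dr-VSP and skip the diC8 order. It gives graded, reversible depletion in whole-cell, whereas learning inside-out with small currents that run down could eat all eight weeks.

- Cotransfect channel and VSP at about 1:1, and aim for 10–15 cells per group over three transfections, interleaving variant and wild type.
- Use perforated patch, or include 3–5 mM MgATP so PIP2 can recover.
- Hold at −80 mV and measure current at −20 mV before and after steps to +100 mV lasting 50 ms to 2 s, about a minute apart.
- Compare inhibition against pulse duration, then recovery. Faster loss and slower recovery support lower apparent PIP2 affinity.
- Include inactive VSP (C302S) or no VSP, and finish with 10 µM XE991 to define background, which matters with small currents.

Get a PIP5K plasmid now too. If raising PIP2 boosts the variant proportionally more than wild type, you have a second line of evidence from a growing signal. If currents are too small to measure reliably, coexpress KCNQ3 in both groups.

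Rapamycin is the fallback if cells won't tolerate the pulses, though it's one shot per cell. The enzyme is also active before recruitment and could shrink your small current further. That varies between setups, so first compare current density without rapamycin against a phosphatase-dead control, for both variant and wild type. M1 suits a question about receptor modulation, but adds calcium and PKC effects. I'd only buy diC8 if the reviewer explicitly demands a concentration-response curve, and then recruit someone who does inside-out routinely.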